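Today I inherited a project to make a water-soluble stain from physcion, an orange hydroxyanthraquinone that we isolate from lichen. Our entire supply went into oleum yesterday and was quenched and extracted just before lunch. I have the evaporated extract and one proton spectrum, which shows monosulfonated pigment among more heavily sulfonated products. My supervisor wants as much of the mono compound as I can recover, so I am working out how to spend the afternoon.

I should stir everything, still acidic, in acetonitrile/hexane at room temperature before attempting a column. Treated this way, di- and trisulfonated emodin revert completely to one monosulfonic acid in around three hours, without stalling at two groups. Physcion is a close relative, so separating now might throw away future product.

Only emodin is known to do this, so I'll check spectra at one and three hours, covering both layers and any solid, with an internal standard. I'll purify once the heavier products disappear or stop declining, or promptly if free physcion emerges.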